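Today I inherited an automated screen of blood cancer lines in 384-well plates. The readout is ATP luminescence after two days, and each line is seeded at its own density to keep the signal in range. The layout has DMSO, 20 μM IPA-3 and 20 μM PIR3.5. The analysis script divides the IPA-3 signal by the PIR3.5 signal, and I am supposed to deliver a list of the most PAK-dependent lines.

The denominator worries me most. If PIR3.5 is especially toxic to a line, as it can be to HL-60, the ratio will make IPA-3 look protective. Using a luminometer changes nothing about that. Too little is known to predict which lines are affected, so I'll pilot them all with both compounds at 5, 10 and 20 μM under screening conditions, normalized to DMSO. Because ATP also reflects growth and metabolism, I'll verify death with propidium iodide.

Any line that PIR3.5 substantially kills gets a flag and no ratio. The flag must read "control unusable," since I still won't know whether IPA-3 acts through PAK there.

The seeding scheme could also distort my list, because emptier wells can deliver more drug per cell. I'll settle on a common density before the pilot and check the remaining differences in a sister plate. That means cytometry of unstained cells at one hour, with 405 nm excitation and 450 nm detection, dividing the mean increase over untreated cells by diameter cubed.

Hits stay provisional until another inhibitor class or depletion matches both the PAK suppression and the killing.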